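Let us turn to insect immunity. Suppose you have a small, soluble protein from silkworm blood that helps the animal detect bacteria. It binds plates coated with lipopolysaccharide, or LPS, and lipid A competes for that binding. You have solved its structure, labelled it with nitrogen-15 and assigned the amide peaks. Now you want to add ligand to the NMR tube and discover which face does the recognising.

You might reach for rough LPS, since it carries lipid A with little else attached. But peaks respond only to ligand that the protein can reach, and rough LPS dissolves badly. A real binder can look inert, and detergent may not rescue it. So begin with smooth LPS. It still aggregates, but its long, water-loving O-antigen disperses it better.

First, get material free of protein, nucleic acid and capsular polysaccharide. Prepare it in your protein's buffer without detergent, and measure doses by mass because the chains differ in length.

Next, take a reference spectrum and add about 0.1 mg/mL. Divide each new intensity by the original, and do that at every dose. Why? Somewhere around 0.2 to 0.5 mg/mL, certain proteins lose signals from an entire domain, probably because they ride on slowly tumbling micelles. You then know which domain binds, but you have no site, and backing off may not give you shifts.

If the signals survive, proceed to about 0.8 mg/mL, and towards 2 if movement is slight. Should your protein form dimers or anything larger, consider deuteration, TROSY and methyl labels.

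Now compute √(ΔδH² + (0.14ΔδN)²) for each amide and pick out values beyond twice the standard deviation. Think in hundredths of a ppm. Keep a separate record of lost peaks. Saturation is unlikely, and total LPS concentration cannot give you a Kd.

Finally, colour those residues on the structure, with all subunits present. They should gather in one region, though that will not tell you the ligand's pose. If you can, add unlabelled protein to carbon-13-labelled LPS. A new upfield acyl methyl signal with undisturbed O-antigen signals supports contact through lipid A.

Remember that this approach has been established only narrowly, with bacterial transport proteins and one serotype. Your silkworm protein might bind aggregates directly, so let the intensities and clustering tell you whether it carries over.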